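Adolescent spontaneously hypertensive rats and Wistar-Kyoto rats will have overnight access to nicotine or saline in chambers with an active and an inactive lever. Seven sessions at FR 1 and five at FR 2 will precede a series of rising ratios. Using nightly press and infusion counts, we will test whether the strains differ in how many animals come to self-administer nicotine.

Some rats take considerable nicotine at low ratios yet favor the active lever only during escalation. Discarding them can overstate a strain gap. We will therefore advance all catheter-patent rats whose three-night mean infusions exceed their own strain's upper 95% saline confidence limit (mean + t × SD/√n) for those nights. A fixed cutoff could mislead, because overnight saline counts can be high. Rats that first achieve a 2:1 lever preference across three escalation nights will be counted as late acquirers. As evidence is sparse, FR 2 proportions will appear beside final proportions.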